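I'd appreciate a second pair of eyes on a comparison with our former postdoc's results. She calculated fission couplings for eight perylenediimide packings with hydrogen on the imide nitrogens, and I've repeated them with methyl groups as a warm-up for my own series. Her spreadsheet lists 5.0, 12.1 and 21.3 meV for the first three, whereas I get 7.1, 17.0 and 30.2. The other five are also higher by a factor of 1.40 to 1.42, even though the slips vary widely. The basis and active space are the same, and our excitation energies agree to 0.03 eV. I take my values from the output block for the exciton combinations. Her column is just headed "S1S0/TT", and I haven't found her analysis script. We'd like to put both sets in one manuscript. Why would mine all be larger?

That factor is almost certainly √2, from a difference in state definitions. Her heading suggests a localised S1S0 state, whereas you use the combinations (S1S0 ± S0S1)/√2. When the two local couplings have equal magnitude, one combination couples √2 times as strongly and the other cancels. Dividing yours by √2 gives 5.0, 12.0 and 21.4 meV, within 0.1 meV of hers. A methyl effect would hardly be so uniform across different slips.

You can confirm this without her script:

- Read the localised S1S0/TT element from your existing output, applying the same overlap correction. It should match her column.
- Check the other exciton combination, which should be near zero. If it isn't, recover the two local couplings from the sum and difference of the signed exciton values, each divided by √2.
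- If the output lacks that detail, rerun one packing with hydrogen on the nitrogens. The factor should persist.

Both sets can go in the manuscript once they share a convention. I'd report localised couplings, which remain easy to compare if your own series includes inequivalent molecules, and give the definition in the methods. Make sure any rate expression counts the two sites only once, or you'll gain a spurious factor of two. The converted results also show that hydrogen and methyl caps agree to about 1%, which deserves a sentence. That doesn't establish that they match longer chains, since both caps omit any chain atoms lying over the neighbour's π core. Where a crystal has such contacts, keep at least ethyl and check the coupling against the full substituent.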